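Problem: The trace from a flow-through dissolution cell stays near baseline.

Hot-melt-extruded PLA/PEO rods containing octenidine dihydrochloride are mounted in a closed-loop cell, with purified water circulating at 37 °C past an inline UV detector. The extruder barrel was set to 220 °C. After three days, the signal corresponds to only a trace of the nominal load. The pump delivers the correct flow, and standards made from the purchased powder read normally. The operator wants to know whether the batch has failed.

A release trace can only show drug that the circulating liquid is able to dissolve. Octenidine exposed to about 220 °C may barely dissolve in water yet remain active. Fresh standards cannot reveal this, and a batch that looks inert may release most of its content into surfactant.

To correct the test, hold some powder at the barrel temperature for the extrusion residence time. Determine its solubility at 37 °C in 2 wt% Tween 20. Fill the loop with that solution, using a total volume of no less than 3 × drug load / heated-powder solubility. Recalibrate at 280 nm in the same liquid, blank with drug-free rods and load fresh specimens. Extract them afterwards.

If the trace now climbs, the water was probably the limit. If it stays low and extraction recovers the drug, suspect retention by the polymer. Include a culture-medium run, as surfactant likely exaggerates delivery in use.

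This remedy has little published support, and improved wetting may contribute. Check the cause by comparing the powder's water solubility before and after heating.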